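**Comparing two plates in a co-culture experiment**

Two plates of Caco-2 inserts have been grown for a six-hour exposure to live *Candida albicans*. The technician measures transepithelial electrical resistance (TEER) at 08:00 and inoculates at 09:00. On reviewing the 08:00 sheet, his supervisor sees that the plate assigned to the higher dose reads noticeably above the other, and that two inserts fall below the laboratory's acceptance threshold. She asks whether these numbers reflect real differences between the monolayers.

The readings were taken an hour before inoculation, and that timing decides how to treat them. Once live yeast are on Caco-2 cells, resistance tends to drift upward for roughly six hours, often more at higher doses, perhaps because yeast collect on the surface. Junctions can be loosening beneath that rise. At 08:00, however, neither plate contained yeast, so the assigned dose cannot explain the difference.

Apply the normal quality check. Confirm that both plates were measured at the same temperature with the same electrode placement, and calculate:

TEER (Ω·cm²) = (insert resistance − blank resistance) × membrane area.

Exclude the two inserts that fail the established threshold. Accept the remaining difference as baseline variation in barrier resistance, and record it, since it could confound the dose comparison. Compare treated inserts with controls from their own plate, and distribute doses across plates in future runs.

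The morning sheet needs no further validation. For the exposure that begins at 09:00, assess the junctions by Lucifer Yellow flux, extending the observation to at least seven hours.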